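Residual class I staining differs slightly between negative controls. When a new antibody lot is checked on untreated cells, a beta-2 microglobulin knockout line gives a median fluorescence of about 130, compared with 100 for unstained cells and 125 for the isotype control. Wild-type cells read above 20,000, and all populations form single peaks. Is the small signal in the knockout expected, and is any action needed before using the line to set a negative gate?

Yes, that is expected, and no corrective action is needed. The knockout is essentially identical to the isotype control (130 versus 125), and the small increase over unstained cells is ordinary background antibody binding. With wild-type cells over 150 times brighter and single peaks throughout, there is no sign of meaningful residual class I or a contaminating population.

Go ahead and use the stained knockout to set the gate, placing the boundary at about the 99th to 99.5th percentile of live singlets. Keep the antibody concentration and instrument settings the same as for your samples, and record these values as a reference for the next lot.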